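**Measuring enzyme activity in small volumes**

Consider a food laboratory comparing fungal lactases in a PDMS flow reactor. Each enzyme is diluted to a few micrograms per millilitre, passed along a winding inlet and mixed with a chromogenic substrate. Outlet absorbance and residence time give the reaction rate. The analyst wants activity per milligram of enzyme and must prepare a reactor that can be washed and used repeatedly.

Coat the bonded reactor with 0.5 wt% Lipidure-CM5206, a protein-repelling MPC copolymer, using one part ethanol to nine parts chloroform by volume. Ten millilitres of this mixture takes roughly 71 mg.

Ethanol alone seems the gentler choice, yet it can leave PDMS nearly as sticky as before. Enzyme then collects on the walls, and the amount in the reaction zone is unknown. Swelling by chloroform is thought to embed the polymer, which would explain why its protection persists through ethanol washes and heat sterilisation.

Work under a fume hood with glass syringes and PTFE tubing. Establish on a spare reactor a short exposure that preserves the bond, then fill and empty the working one. Let it regain its shape and reach constant weight before flushing with buffer.

Support for this treatment is narrow and rests on albumin, so test lactase directly. Pass the working dilution through without substrate, assay both ends, and divide outlet activity by inlet activity. A ratio near one indicates little loss. Repeat this check after cleaning.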